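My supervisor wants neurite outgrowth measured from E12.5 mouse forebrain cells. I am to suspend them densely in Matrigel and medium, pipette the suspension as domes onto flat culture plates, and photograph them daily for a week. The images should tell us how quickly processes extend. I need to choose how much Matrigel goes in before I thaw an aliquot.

These are the cells for which less Matrigel can help. In small, fresh cavities in adult mouse cortex, 1:4 Matrigel to medium fills more consistently than 1:2 or 1:3, though labs differ and I would check that locally before grafting. But my drops will sit on a flat plate and must hold their own shape, with no host wall to contact. The ordinary guidance applies. I will look up the lot's protein concentration, stay at the supplier's recommended level for domes, and let them set at 37°C before adding medium.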